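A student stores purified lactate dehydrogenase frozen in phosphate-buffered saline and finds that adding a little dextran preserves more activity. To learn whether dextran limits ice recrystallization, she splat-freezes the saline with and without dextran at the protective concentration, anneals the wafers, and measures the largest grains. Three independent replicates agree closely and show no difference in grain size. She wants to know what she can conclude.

**When can this comparison mislead?** It can miss inhibition when the frozen product contains cells, which may change an additive's behavior. Additive plus cells must then also be compared with buffer plus cells.

**Does that apply here?** No. She freezes a purified enzyme, so there are no cells to account for, and her assay is appropriate.

**How should she finish?** She should divide grain size with dextran by grain size without it and give the uncertainty. A ratio near one supports reporting that dextran showed no detectable inhibition at this concentration.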